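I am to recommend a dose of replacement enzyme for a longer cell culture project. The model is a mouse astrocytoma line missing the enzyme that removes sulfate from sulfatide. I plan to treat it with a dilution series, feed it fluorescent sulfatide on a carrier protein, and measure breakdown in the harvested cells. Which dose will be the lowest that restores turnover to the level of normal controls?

Faint products would blur neighboring doses, and albumin supplies such arylsulfatase A-deficient cells with at most about a third of the label FuGENE HD supplies. I will therefore mix 1.5 µL FuGENE HD with 5 nmol NBD-sulfatide in 1.5 µL methanol per 35 mm dish, label for 6 hours, wash, and chase for 18. Human fibroblasts show their products mainly in the medium, and mine may too. I will run both medium and cell lipids on thin-layer plates, then recommend the lowest dose whose total products, including galactosylceramide, match the normal controls.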